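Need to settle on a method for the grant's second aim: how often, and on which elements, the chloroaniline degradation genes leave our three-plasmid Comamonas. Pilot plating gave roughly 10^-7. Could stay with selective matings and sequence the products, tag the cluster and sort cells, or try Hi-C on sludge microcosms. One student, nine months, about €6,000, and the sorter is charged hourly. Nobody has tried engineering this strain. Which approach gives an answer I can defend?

Stay with selective matings and sequence the products. At 10^-7, sorting 10,000 cells a second yields about four real events an hour at best, buried in false positives, and tagging an untried strain could take months. Hi-C is too insensitive for such rare events and struggles to separate plasmids that share sequence.

Spend the first two months closing the donor genome with long reads and validating selection. Use at least two marked recipients, such as Cupriavidus necator and Pseudomonas putida, ideally with rifampicin resistance and GFP already in place. With transfer this rare, the recipient can determine which products you recover. Donor mutants can appear near your pilot frequency, so add a second counterselection and confirm both the cluster and recipient identity by PCR, starting with any pilot colonies. Try about 1 mM chloroaniline as the sole nitrogen source, with pyruvate for carbon, since recipients may acquire only the upper pathway.

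Over the next three months, split each of six independent donor cultures between the recipients for overnight filter matings at 28 °C, with about 10^9 cells of each parent. Plate everything, apart from a sample for parental counts, alongside each parent alone and a DNase-treated cross. Report confirmed transconjugants per donor with confidence intervals across matings.

Then type about 100 colonies by PCR for all three backbones and sequence 20 to 24 whole genomes with long reads, leaving two months for analysis. Pick evenly across recipients and matings, because colonies from one filter may be siblings. Recipient bias isn't seen everywhere, so check by tallying each host separately, and add a third if they disagree. The assemblies should distinguish intact plasmid transfer, cointegration and transposition. Move each plasmid type into one plasmid-free host and cross onward to see which remain mobile. A large jump in frequency suggests that a rare rearrangement limited the first cross. Allow roughly €3,000 for sequencing, €2,000 for consumables and €1,000 for repeats.

You can then defend a frequency of functional transfer into those hosts and name the main vehicles in each. If background growth spoils the plates, use replicate liquid enrichments and a most probable number estimate. Sorting becomes worthwhile if you find conditions giving around 10^-4, while Hi-C suits a later study of which sludge organisms carry an already abundant plasmid.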